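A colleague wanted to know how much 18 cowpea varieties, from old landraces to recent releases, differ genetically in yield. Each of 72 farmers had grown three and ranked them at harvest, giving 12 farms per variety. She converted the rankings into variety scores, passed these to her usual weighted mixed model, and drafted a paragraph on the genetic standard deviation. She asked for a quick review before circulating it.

The variety order is probably sound, but the genetic standard deviation (SD) may be too low. Rankings reveal distance only through upsets. Varieties that nearly always win or lose get huge variances, so inverse-variance weighting almost removes both tails. This matters once genetic SD reaches about twice residual SD, which such a mixed panel might do. About 30 farms per variety generally suffice below that ratio, while more than 100 may be needed above it. Twelve falls short of both.

Before circulating the draft, obtain scores from a Thurstonian model with residual variance one, and plot their quasi-variances, q, against them. A U shape is normal, but exploding tails are a warning. List varieties that always came first or last, since they have no finite estimate. Deleting them would also trim the spread.

The replication guides come from limited single-environment simulations, so simulate this design too, including true SDs above the estimate. Convert the values to ranks, refit the scores and the REML model with weights 1/q, and record bias and failed fits. If recovery is poor, add farms or report only the order.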